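A tail cut just a millimeter or two long can change a fish vaccine trial. Intact young kingfish often survive a brief bath in Photobacterium, even at high doses, while nicked fish succumb. Skin and mucus probably stop the bacteria from entering. Apparent resistance, in any field, may simply mean that the agent never arrived.

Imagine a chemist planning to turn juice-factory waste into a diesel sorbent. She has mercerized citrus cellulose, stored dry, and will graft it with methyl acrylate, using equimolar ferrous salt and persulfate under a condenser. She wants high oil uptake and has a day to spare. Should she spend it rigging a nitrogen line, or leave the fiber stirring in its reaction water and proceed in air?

Her reagents also have to get in before they can act. They correspond to the bacteria, and the fiber's pores, probably closed by drying, to unbroken skin. Starting from dry fiber, she would graft only a few percent, far too little to take up diesel, and might write off the waste as useless.

No scalpel is needed, because this barrier yields to water. She should stir each 0.5 g in 100 mL for 24 hours at room temperature, then run the reaction in the same liquid with her equimolar initiator. Though the evidence is limited, she can expect roughly 80–90% grafting, enough to hold a few grams of diesel per gram. Nitrogen adds nothing in this apparatus, so the spare day belongs to the soak.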